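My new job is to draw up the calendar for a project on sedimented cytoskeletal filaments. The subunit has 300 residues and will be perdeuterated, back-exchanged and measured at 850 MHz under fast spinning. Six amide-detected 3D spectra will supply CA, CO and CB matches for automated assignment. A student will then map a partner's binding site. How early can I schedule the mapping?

The date hangs on a step that identifies things by resemblance within a large crowd. The bigger the crowd, the more near-twins it holds, and the fewer identifications are safe. Here, amides with near-twins would leave carbon shifts without a clear owner, and carbons with near-twins would leave residues without a clear neighbor. The student could arrive to find peaks moving on binding, with no way of locating most of them.

Such ambiguity is probably why the same six spectra may yield just a quarter of a comparably sized membrane protein, however narrow its lines. I cannot assume that fraction for filaments, but running FLYA as soon as the six are finished should show whether we share the problem.

So the first booking will include room for a complete additional pair, which can about double coverage in the membrane case. Short trials after (H)CANH will decide between the 4D CO/CA experiments, if sensitivity is sufficient, and the two nitrogen-linking 3Ds. I won't reserve a long tail of further spectra. Once reruns on subsets of the peak lists show coverage flattening, we will verify and extend by hand, and I will schedule the mapping after that.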